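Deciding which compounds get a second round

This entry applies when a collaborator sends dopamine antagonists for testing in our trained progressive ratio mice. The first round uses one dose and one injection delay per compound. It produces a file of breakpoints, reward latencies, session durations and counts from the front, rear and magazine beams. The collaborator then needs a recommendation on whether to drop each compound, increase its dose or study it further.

1. Examine activity before labelling any compound inactive. Spontaneous movement can decline at exposures that spare trained responding, including reward collection, so sorting by breakpoint and latency alone can discard active compounds.

2. Divide each zone's count by session duration and compare it with that compound's own vehicle sessions. Sessions vary in length, and baselines shift between experiments.

3. Retain compounds that lower activity while breakpoint holds, and pilot a longer delay before increasing the dose. They are already doing something, and an effect on breakpoint may need more time. Reduced activity alone does not establish brain entry.

4. Where breakpoint falls, check which zones changed. A decline confined to the front suggests reduced engagement, whereas a decline everywhere means that motivation alone cannot be credited.

5. Record "no effect detected" only when task measures and activity both hold, and specify the regimen, because other timings may differ.

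6. Check interpretations against a second antagonist of the same receptor. Evidence for this ordering of sensitivity is narrow, so re-establish it for briefly trained mice or harder responses.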